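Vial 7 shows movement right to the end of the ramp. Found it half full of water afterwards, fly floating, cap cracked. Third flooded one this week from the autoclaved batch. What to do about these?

Exclude vial 7 and pull the whole autoclaved batch from use. Three floods in a week, with a cracked cap, make autoclave damage the likely cause. The late movement was almost certainly the fly drifting on the water, and even an earlier endpoint is unreliable because wetting changes both heating and behaviour.

- Record all three as equipment failures, and check the other vials from those runs for droplets, damp plugs or movement that never stops. Apply the same exclusion rule whatever the CTmax, and replace the lost flies, especially if they came from one treatment.
- Check what the caps and liners are made of. Polypropylene generally tolerates autoclaving, though repeated cycles weaken it, whereas polyethylene and polystyrene can deform. Autoclaving with the caps tightened can also ruin the seal.
- To confirm the cause, put dry tissue in about ten autoclaved and ten new vials, then submerge them through a full ramp. A cold dunk can miss leaks that open with heat. Damp tissue reveals even small ones.

If only the autoclaved vials leak, try new caps on them. If that cures it, replace just the caps, and otherwise discard the bodies too. If new vials also leak, look for overtightening, a rack pressing on the lids, or a closure that isn't watertight. Screw caps with O-rings are the best replacement. As a stopgap, clamp the vials with their caps above water and push a foam plug below the waterline, so the flies can't climb into cooler air.

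CTmax vials rarely need to be sterile, so washing, rinsing thoroughly and air drying is normally enough. If yours do, use glass vials with autoclavable caps, left loose during the cycle.

For the next run, inspect each cap as you load and watch the first minute of immersion for a stream of bubbles, keeping a few loaded spares ready. Check for water again at unloading, before looking at the results, since a small leak can give a believable but wrong endpoint.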